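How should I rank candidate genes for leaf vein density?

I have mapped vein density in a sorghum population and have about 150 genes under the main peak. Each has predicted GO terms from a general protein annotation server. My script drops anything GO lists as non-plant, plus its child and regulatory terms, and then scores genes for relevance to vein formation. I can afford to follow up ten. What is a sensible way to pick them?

Rebuild your term filter from plant experimental evidence before ranking anything. Your script can discard regulation of vasculature development, which curators use in plants although its target process has been limited to vertebrates. A strong candidate could thus score zero.

Pool experimentally backed terms across green plants, since sorghum alone is too sparsely studied. Add those designated plant-only, then all ancestors, tracking where they came from. Treat each taxon violation as a prompt to read the supporting records. Retain true plant biology, remove apparent predictions filed under manual codes, and regenerate the ancestors.

Next, reload the server's raw output. Whenever a label falls outside your set, climb every parent path and take the most specific allowed term on each, saving the starting label too. Check that you can explain any experimental annotation that vanished and any animal term that remains.

Then rank by functional relevance alongside variant effects and expression in young leaves. Remapped labels are only leads. Nobody has demonstrated that this improves accuracy, so see how well it recovers experimental annotations you have set aside.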